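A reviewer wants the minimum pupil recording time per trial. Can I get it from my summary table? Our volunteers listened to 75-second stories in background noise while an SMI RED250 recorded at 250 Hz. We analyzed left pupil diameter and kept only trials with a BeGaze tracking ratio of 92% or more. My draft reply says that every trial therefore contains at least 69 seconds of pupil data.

You cannot claim 69 seconds from that table. The ratio deducts nothing for samples labeled as blinks, and there seems to be no ceiling on what SMI calls a blink. The left pupil could vanish for 25 seconds of a story and the trial could still pass.

Go back to the sample export, before smoothing or interpolation, and calculate this for each trial:

Measured seconds = left-eye samples with positive diameter and no blink label / 250.

Dividing by 75 gives coverage. Also find the longest left-eye blink. Real ones take a fraction of a second, so rejecting trials with one above 5,000 ms is forgiving. Many shorter gaps can still leave poor coverage, so look at both.

For usable seconds, count again after removing 100 ms on both sides of each blink and any other artifacts. Send the reviewer the minimum and median of both counts for retained trials, with exclusions by rule.

How far the ratio usually errs is uncertain. Plot it against coverage, and view both eyes' traces wherever they disagree. Long or one-eyed "blinks" point to lost tracking.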